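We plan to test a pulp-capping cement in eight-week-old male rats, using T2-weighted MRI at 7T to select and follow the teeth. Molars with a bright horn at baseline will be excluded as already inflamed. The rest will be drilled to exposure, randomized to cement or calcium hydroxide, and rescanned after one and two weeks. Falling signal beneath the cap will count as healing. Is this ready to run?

Both your entry rule and your outcome treat one signal as a gauge, with more meaning sicker and less meaning healthier. Such a gauge fails if normal tissue already reads high. Healthy subjects get flagged, and a drop may represent a departure from health.

Sound molar horns in rats of this age are nearly always bright, with no inflammatory cells, possibly because of cusp wear. Your screen would therefore discard almost every usable tooth. In addition, the most inflamed pulp around a carious exposure is dark, perhaps because it holds less free water. Drilled and capped pulps may differ, but if they behave similarly, you could declare the more irritating material the winner.

Please change both rules first. Admit teeth that are sound on micro-CT and whose brightness stays within the horn, since that appearance isn't evidence of pulpitis. At follow-up, compare adjacent slices with those of untouched teeth of the same age. Record how far brightness extends through the coronal pulp, because inflammation can advance with no detectable increase in peak signal. Record dark zones separately, using a small region beneath the cap so that bright neighboring pulp can't conceal them. Treat these as possible severe inflammation, and judge healing from matched sections stained for CD43 and CD68.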